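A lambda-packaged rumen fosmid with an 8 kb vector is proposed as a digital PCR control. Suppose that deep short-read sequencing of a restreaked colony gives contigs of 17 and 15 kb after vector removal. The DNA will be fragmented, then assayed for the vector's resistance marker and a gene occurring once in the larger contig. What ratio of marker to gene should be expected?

Model answer: Predicting a ratio assumes that each molecule is a single unit. Where units can join undetected, their number is underestimated and each object contains more than expected. Candida yeast with a cell-separation defect show this in a cytometer, where an attached cluster gives one overly bright event.

Here the potential cluster is the circle, and each unit is a vector with its insert. Assuming one unit predicts 1:1, but two would give 2:1, making a sound assay look biased.

Either is possible. Two contigs can represent independent inserts between two full backbones, which short-read assembly collapses and vector removal conceals. The 32 kb total cannot decide, since both 40 and 48 kb circles fit lambda's range of roughly 38 to 52 kb. Median vector depth divided by insert depth should approach two for a double construct, but coverage bias makes this only suggestive. Assemble the complete circle from long reads, retaining vector, before certifying a ratio or describing the contigs as linked.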